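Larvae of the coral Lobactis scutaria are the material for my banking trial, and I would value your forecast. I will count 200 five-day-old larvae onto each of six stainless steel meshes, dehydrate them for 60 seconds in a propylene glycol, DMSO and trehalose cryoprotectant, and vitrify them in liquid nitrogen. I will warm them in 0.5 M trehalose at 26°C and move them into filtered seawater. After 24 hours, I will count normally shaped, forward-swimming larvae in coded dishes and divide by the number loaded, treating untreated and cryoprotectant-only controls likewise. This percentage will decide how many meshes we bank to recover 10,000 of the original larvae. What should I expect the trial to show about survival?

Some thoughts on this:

Survival depends first on avoiding ice. Lobactis larvae are small, so water leaves them quickly, and a thin layer on steel mesh can cool and warm very fast. Provided excess liquid is removed, substantial recovery is plausible. Cryoprotectant toxicity and osmotic swelling could cost you some larvae, but the exposure is brief, trehalose cushions rehydration, and your cryoprotectant-only control should reveal those losses.

The 24 hours before counting are more troublesome. Dead larvae disintegrate, which is harmless to your calculation because you divide by the number loaded. Injured larvae, however, do not necessarily either die or stay whole. Freezing stresses and release from the mesh can tear them, and coral larval tissue heals readily. Each piece carries its own cilia, so it can close its wound, round up and swim as a small, normal-looking planula. One loaded larva can then be counted twice or more.

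Suppose, purely for illustration, that 80 of your 200 remain whole and another 40 each break into two swimming pieces. You would record 160 swimmers, or 80%, although only 40% survived intact. You would bank 63 meshes when 10,000 intact larvae required 125. Coding the dishes would not prevent this, because the fragments could honestly meet your criteria. Your controls would probably miss it too, since they escape the stresses of cooling and warming.

I expect the trial to show swimming larvae, but with a real risk that the percentage overstates survival of the originals, possibly even exceeding 100% on some meshes. I am moderately confident that fragments will contribute, though I cannot predict how many. Before fixing the bank size, photograph the dishes just after warming and at 24 hours, comparing counts and sizes with untreated larvae. Also place a random sample from each mesh into individual wells immediately after warming, and base your calculation on the intact fraction recovered multiplied by the proportion still yielding one full-sized swimmer.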